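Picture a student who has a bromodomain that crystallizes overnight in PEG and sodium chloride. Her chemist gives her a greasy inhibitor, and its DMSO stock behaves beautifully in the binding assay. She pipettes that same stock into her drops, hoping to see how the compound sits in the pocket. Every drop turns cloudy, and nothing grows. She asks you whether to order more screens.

Tell her to try another stock solvent first. Once diluted, DMSO loses most of its dissolving power, and the precipitating inhibitor can stop crystals from growing. She should dissolve dry compound at 10 mM in 25% Cremophor EL, 24.5% ethanol, 40% PEG 400 and 5 mM Tris-HCl pH 8.0, then add 0.2 µl to each 2 µl drop. The surfactant probably keeps it dispersed in micelles. This mixture has had little testing, so she should compare both solvents, including drops without protein, where cloudiness points to the compound.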